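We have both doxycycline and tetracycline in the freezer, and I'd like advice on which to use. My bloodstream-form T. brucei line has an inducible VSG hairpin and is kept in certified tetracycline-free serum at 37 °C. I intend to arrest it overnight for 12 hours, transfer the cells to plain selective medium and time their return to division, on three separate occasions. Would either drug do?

Background induction from serum is what people usually fear, but your certified batch takes care of that.

More important is that your clock starts when a signal is withdrawn. Whenever a signal is supplied well beyond need, the traces left after withdrawal may keep it going, and the clock then times their disappearance too. With either drug, surplus carried into the fresh flask could extend VSG silencing. Recovery would seem slower or poorer than it is.

That reasoning tells you to keep the dose low, but it can't pick the drug. It might even steer you to tetracycline, with its shorter life and looser grip on the repressor. Experience with VSG RNAi points the other way. Doxycycline at about 300 pg/ml gives reproducible, maximal arrest, and cells still recover after washing. Tetracycline needs around 2 ng/ml and is said to fluctuate more between experiments, possibly through solubility or uptake. The evidence for that difference is thin, but consistency matters for your three runs.

So take doxycycline, and establish your clone's minimum first. Set up 0.03, 0.1, 0.3, 1 and 3 ng/ml, with an untreated flask and one at the routine 1 µg/ml tetracycline. Include the low doses even if 0.3 works, since less might work too. Use the smallest that reproduces the fully induced growth curve every time, and end each pulse with a 20 ml wash.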